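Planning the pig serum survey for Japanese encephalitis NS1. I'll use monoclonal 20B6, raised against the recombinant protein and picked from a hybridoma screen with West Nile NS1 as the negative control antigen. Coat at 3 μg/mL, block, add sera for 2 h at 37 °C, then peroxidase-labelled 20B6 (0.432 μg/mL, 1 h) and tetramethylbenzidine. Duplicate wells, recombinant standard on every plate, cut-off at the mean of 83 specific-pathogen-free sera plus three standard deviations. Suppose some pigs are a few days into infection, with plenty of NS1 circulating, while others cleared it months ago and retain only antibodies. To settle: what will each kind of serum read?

I'm using one antibody on both sides, so I need an antigen with repeated epitopes. Circulating NS1 is oligomeric, which suits that. Antibodies to NS1 alone shouldn't bridge two 20B6 molecules.

What differs between field sera and my references? Field pigs may carry other flaviviruses that the specific-pathogen-free pigs lack. But a false positive needs both a current infection releasing NS1 and a shared epitope. Selection against West Nile NS1, a close relative, makes that unlikely, though it doesn't exclude every virus.

Field sera may also have higher background, which my clean-herd cut-off wouldn't cancel. That could produce occasional borderline positives, but should be small beside abundant NS1.

Finally, infected pigs make antibodies that can mask NS1, whereas my recombinant standard is unmasked. They would need to cover most of the antigen to hide it, which is unlikely only a few days in, although calculated concentrations will be approximate.

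I expect the acutely infected pigs to read clearly above the cut-off, and those that cleared infection months ago to read negative, near the specific-pathogen-free sera. My survey will measure current antigenaemia, and counting past exposure would need an antibody assay.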